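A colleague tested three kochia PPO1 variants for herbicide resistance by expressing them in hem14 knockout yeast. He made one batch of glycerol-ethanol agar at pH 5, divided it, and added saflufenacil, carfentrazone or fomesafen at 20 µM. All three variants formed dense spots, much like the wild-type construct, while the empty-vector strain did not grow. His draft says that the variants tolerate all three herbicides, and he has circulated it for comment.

The conclusion does not follow, because the sensitive wild type grew too. The empty vector shows that growth needs PPO, but nothing shows that the herbicides inhibited PPO inside the cells.

Both dose and pH need changing. Plate assays can demand a few hundredfold more herbicide than the enzyme IC50, and pH 5 is a poor compromise when saflufenacil favors pH 3 and carfentrazone favors pH 6–7.

He should restart with 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, acidifying the agar once it has cooled from the autoclave. Support for those values is slim, so he should bracket them in twofold steps at both pH values until wild type scarcely grows. He can then repeat the comparison with roughly four biological replicates, scoring against herbicide-free plates of identical pH and DMSO content.

More fomesafen may not help, since even 500 µM can leave yeast unaffected whatever the pH. Unless he can inhibit wild type, he should mark that result as uninformative and test the enzymes or whole plants.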